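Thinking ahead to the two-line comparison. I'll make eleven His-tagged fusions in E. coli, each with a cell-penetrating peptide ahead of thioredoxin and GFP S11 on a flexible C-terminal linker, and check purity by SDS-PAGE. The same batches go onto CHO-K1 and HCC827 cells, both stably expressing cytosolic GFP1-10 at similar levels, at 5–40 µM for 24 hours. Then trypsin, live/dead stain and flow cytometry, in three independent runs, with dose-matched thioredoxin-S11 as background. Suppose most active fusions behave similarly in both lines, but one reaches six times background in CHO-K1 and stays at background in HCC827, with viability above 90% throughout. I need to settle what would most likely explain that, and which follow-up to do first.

A dark cell could mean either that the fusion never arrived or that its peptide prevented S11 from assembling with GFP1-10. However, the same batch gives six times background in CHO-K1, so it can complement. Interference would have to be almost complete and specific to HCC827, which is unlikely with the same detector and a flexible linker at the opposite end from the peptide.

A generally weaker HCC827 assay also fits poorly, because reporter levels are similar, the other fusions work comparably and viability is high. Selective degradation of this fusion by HCC827 is possible, but it would need to remove nearly all the signal while sparing fusions with identical cargo, so I would rank it lower.

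The likeliest explanation is real cell-selective delivery, most plausibly because this peptide depends on a surface receptor or glycan that HCC827 lacks, or enters by a route from which it cannot escape in that line. First, compare total uptake of a dye-labelled version in both lines, alongside labelled thioredoxin-S11, using trypsin and a heparin wash to remove surface material, with imaging to confirm internalisation. Low uptake in HCC827 would point to binding or entry. Similar uptake confined to puncta would point to failed endosomal escape or degradation there.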